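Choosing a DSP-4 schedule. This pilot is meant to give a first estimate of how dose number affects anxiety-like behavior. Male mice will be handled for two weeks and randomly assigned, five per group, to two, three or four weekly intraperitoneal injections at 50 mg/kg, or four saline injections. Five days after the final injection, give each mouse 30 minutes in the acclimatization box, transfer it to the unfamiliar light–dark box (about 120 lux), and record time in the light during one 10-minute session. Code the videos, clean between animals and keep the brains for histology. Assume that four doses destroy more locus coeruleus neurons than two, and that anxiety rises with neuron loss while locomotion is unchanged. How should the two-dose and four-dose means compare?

A 10-minute total combines the first cautious minutes with later ones, when the box is becoming familiar. Could that habituation hide the difference? The groups would have to converge almost immediately or swap order later, and nothing here suggests either. Ten minutes is a standard duration, every mouse meets the box for the first time, and some late convergence would only narrow the gap.

The four-dose group should therefore spend less time in the light, on average, than the two-dose group. With locomotion unchanged, this reflects greater anxiety-like behavior. Report the difference with its confidence interval, which will be wide with five mice per group, and use it to plan the full study.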